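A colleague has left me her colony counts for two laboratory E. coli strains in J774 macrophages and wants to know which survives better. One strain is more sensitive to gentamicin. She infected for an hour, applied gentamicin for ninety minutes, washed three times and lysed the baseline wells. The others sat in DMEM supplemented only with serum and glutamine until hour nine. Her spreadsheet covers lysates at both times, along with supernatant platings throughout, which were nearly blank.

Macrophages take in aminoglycosides by pinocytosis, so hours of exposure can kill internalized bacteria and penalize the more sensitive strain. That would matter if gentamicin had stayed on between the two harvests. Her wells, though, held only DMEM, serum and glutamine after a brief kill and washing, so there was no prolonged exposure. The nearly blank supernatant plates also tell me that outside growth contributed little. I will divide each strain's final count by its baseline count, compare the ratios across independent experiments, and report them as intracellular survival.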